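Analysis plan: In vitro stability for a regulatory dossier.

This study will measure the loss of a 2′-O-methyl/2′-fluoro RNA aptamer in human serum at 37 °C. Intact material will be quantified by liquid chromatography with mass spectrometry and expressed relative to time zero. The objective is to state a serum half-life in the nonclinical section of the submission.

Such aptamers have half-lives more than tenfold apart in different human sera, whether through donor biology, processing, storage or contamination, so one serum cannot settle acceptance. We will test our routine serum and three others, identically handled without heat inactivation, in duplicate at 0, 0.25, 1, 4 and 24 hours. Pegaptanib's oligonucleotide, matched for polyethylene glycol status, will indicate each serum's harshness without defining a pass. If half-lives differ severalfold, our first approach will be to retain the panel and report every serum individually. We will move to one serum only if they agree.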